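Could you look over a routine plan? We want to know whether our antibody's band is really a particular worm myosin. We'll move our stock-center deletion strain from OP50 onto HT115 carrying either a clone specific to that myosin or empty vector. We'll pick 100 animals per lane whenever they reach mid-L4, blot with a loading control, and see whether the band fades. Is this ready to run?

Yes, you are relying on a stock whose full contents you don't know, and those can get mistaken for a result. In flies, a control stock that dies early, probably from an unnoticed virus, can make an ordinary mutant seem long-lived. In worms, a stray mutation such as one in chca-1 can go unseen on OP50 and severely slow growth on HT115, so that the named deletion takes the blame or a timed harvest fails.

Your strain could have such a mutation. But you are attributing nothing to the deletion, and you collect by stage. Both lanes have the same genome and the same bacterial host, so a hidden defect would delay both harvests without making one band fade only when its message is targeted. Run the blot as planned.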